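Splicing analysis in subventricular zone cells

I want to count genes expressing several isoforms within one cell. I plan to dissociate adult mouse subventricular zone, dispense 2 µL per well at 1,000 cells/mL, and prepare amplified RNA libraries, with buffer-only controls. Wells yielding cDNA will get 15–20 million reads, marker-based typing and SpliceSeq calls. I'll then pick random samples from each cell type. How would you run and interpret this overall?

At 1,000 cells/mL, 2 µL delivers an average of two cells per well. Even with perfect dissociation, Poisson loading gives about 14% empty wells, 27% with one cell and 59% with several. Roughly 69% of occupied wells will therefore hold multiple cells.

That undermines the count, because two cells expressing different isoforms look like one expressing both. Buffer controls cannot detect this, marker typing misses same-type pairs, and random selection preserves the problem.

I would sort single viable cells or image each well before lysis. If you must use dilution, about 50 cells/mL gives 0.1 cells per well and roughly 5% multiples among occupied wells, provided clumps are removed.

Then sequence and type the verified singles, and sample within each type at matched depth. Require several independent junction reads per isoform, and report multi-isoform genes as a fraction of adequately covered genes. Capture losses will make that an underestimate. Libraries from the current loading would describe small pools and could not establish coexistence within one cell.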